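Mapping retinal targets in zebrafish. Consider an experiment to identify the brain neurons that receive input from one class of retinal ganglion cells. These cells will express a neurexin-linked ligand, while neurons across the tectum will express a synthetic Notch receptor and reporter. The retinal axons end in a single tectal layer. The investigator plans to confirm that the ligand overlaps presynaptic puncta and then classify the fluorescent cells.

Termination in one layer supplies a test: neurons whose processes receive no synapses there should stay dark. Overlap with puncta cannot establish this. In fly antennal lobes, overexpressed neurexin fusions reach active zones yet can label non-partners, probably through extrasynaptic ligand. Results vary among laboratories, so check for this in fish. Compare neurexin with synaptobrevin and syndecan fusions, the first choices in flies, counting labeled partners and known non-partners against ligand-free larvae. Adopt the fusion that marks known partners while holding non-partners at background.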